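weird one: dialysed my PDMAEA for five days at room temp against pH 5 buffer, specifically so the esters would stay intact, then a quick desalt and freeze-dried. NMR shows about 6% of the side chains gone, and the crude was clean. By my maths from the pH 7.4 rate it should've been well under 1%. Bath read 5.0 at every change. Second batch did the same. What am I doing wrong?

Probably nothing in your handling. My best bet is the extrapolation, since these esters don't slow tenfold per pH unit. Going from pH 7.4 to 5 buys roughly tenfold rather than 250-fold, possibly because neighbouring amines make the local environment differ from the bath. Loss is fastest at first, around 1 to 2% on day one at pH 5 and room temperature, so several percent in five days is plausible.

Two other causes are worth checking:

1. It hydrolysed after dialysis. Desalting removes the buffering, and acetate, if you used it, can leave as acetic acid during drying. Acidify with HCl before freezing, and run the NMR promptly in D2O with a little DCl.
2. The bag started out basic. Free base polymer can hold the inside well above the bath pH for hours, so titrate it on ice before loading.

Your existing spectrum should help. Sharp dimethylaminoethanol peaks accounting for the loss point to drying or the NMR tube, because anything released earlier would have been washed out. If they're absent, hold some crude at a measured pH 5 in deuterated buffer and follow it for five days, sampling several times on the first. A similar loss confirms the rate, while a much smaller one points to the bag.

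Next time, dialyse against 1 mM HCl at 4 °C for 24 to 48 hours with frequent changes, skip the desalt and freeze-dry directly. Check the loss by NMR, and if that still costs too much, avoid water by precipitating the hydrochloride from dry solvent with HCl in ether.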